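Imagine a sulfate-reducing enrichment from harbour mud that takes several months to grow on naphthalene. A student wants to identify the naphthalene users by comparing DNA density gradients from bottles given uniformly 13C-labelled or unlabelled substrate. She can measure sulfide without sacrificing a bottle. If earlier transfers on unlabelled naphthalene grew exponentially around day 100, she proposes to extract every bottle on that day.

Question 1. What does day 100 tell her about the labelled bottles?

It does not establish their growth stage, because labelled naphthalene is a different reagent. In methanogenic enrichments, 13C-hexadecane can be degraded many weeks later than its unlabelled counterpart. For her sulfate reducers this is only a risk, but such a delay could leave her with too little heavy DNA and a mismatched control.

Question 2. Do the small size of ordinary carbon isotope effects and a high labelling level rule that out?

No. The hexadecane delay occurs with 99 atom% material, despite those small effects. Sensitivity to nearly pure 13C and an inhibitory impurity are both possible explanations, and neither is established.

Question 3. How should she choose when to extract?

She should inoculate at least three labelled, three unlabelled and three substrate-free bottles from one culture, allowing labelled spares and extra months. Every week or two she should measure sulfide in each and subtract the substrate-free value. If the curves match, one date serves. Otherwise she should extract active bottles as each treatment reaches exponential growth.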